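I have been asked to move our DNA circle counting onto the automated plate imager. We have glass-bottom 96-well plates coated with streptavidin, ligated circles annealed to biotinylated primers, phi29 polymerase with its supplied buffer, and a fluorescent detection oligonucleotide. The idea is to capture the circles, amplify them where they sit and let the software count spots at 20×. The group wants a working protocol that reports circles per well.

The software will treat each spot as one circle, so I need the chemistry to make that true. These well bottoms are streptavidin glass, where products grown in ordinary buffer spread into faint, irregular shapes with several peaks. The imager would miss some and split others. My main decision is therefore to include 15% PEG 4000 during amplification, which should give about one bright, round spot per captured circle. Compaction oligonucleotides would give far fewer.

1. I will capture for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, then wash twice.
2. Each well gets 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water.
3. I will keep the plate sealed and humidified for two hours at 37 °C, then wash twice. The spots stay compact once the PEG is gone.
4. I will stain for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate, wash, and image at least three fields per well.
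5. Total spots will be mean spots per field multiplied by well area divided by field area.

The optimum rests on one slide type, so my first plate should compare 0, 10, 15 and 20% PEG for count, brightness and roundness. I will also estimate captured circles as input minus unbound, using digital PCR across the ligation junction. I expect about half to bind, and spots per captured circle should approach one. Finally, a dilution series should give a log-log slope near one, from roughly 1 fM to 10 pM depending on the wells. Ligation and capture losses will need their own calibration.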